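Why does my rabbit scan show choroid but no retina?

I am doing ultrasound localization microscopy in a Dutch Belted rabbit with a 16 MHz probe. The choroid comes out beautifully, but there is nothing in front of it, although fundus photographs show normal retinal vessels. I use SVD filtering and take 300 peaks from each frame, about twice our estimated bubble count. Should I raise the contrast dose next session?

Keep the dose for now and reprocess with just the 300-peak ceiling disabled. Even a generous ceiling can wipe out the retina, probably because clutter outshines its bubbles. The evidence is slim, so look for yourself: vessels that now stand out from the vitreous were lost in software.

You will also get false localizations, so don't quantify that version. Go back and register the frames, apply SVD, subtract the vitreous intensity's standard deviation and separate the flow directions. Only then localize and track, with no ceiling that frames regularly hit.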